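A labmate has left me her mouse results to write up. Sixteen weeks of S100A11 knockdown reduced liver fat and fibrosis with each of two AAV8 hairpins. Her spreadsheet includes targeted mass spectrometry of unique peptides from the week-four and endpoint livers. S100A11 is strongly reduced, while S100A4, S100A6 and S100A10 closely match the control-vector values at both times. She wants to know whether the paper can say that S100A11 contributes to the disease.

I would hesitate if specificity rested on qPCR or brief cultures, since lengthy S100A11 knockdown can deplete liver S100A10 protein and inflate the fibrosis benefit. That needs checking in each model, especially as labs disagree on how S100A10 loss affects fat.

Here, however, the protein itself was measured in treated livers, early and late, and it was preserved. There is no secondary loss to explain, so I need no S100A10-only group. I will compare each hairpin with the control as usual and write that S100A11 contributes to steatosis and fibrosis in this model.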